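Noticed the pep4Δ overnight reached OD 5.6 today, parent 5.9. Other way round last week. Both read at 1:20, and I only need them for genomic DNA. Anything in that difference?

No, there's nothing in it. At 1:20 those readings are 0.280 and 0.295, a 5% gap that is within ordinary pipetting and culture variation, and the order flipping last week fits that. Both are fine for genomic DNA, so I'll take the same volume of each and get on with the preps.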